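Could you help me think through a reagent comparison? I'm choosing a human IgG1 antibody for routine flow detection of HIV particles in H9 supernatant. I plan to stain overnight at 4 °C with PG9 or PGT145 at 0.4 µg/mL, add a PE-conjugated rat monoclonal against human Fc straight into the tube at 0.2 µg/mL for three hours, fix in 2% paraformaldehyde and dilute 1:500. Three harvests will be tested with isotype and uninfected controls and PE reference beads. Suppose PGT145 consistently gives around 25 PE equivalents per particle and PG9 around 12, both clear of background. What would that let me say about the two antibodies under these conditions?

Indirect staining reports bound primary antibody through the PE attached to its secondary. A monoclonal anti-Fc recognises one epitope per heavy chain, so at most about two secondaries can bind each IgG. Both primaries are human IgG1, used at the same concentration with the same secondary, so any amplification should be shared. It would matter for counting envelope spikes, but it should not change your ranking.

You could say that PGT145 gives about twice the signal per particle, consistent with more antibody bound to this H9-derived virus under these conditions. Both antibodies detect the particles, but PGT145 gives better separation from background and is the one to choose for routine use.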